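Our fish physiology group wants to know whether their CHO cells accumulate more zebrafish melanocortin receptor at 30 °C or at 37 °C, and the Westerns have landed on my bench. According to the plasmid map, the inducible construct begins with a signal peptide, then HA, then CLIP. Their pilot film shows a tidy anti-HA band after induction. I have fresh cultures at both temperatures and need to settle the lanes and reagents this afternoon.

I'll choose a CLIP-reactive anti-SNAP antiserum. With this tag arrangement, anti-HA may overlook mature, N-glycosylated protein despite denaturation, so that tidy band could represent a minority of the receptor. At each temperature I need parental cells to exclude nonspecific bands and a culture induced in about 6 µM tunicamycin. The slow band that tunicamycin replaces with a faster one is mature receptor. After subtracting background, I'll add both forms and divide by the loading signal. This fish construct may be unaffected, but I'd only trust anti-HA if duplicate blots gave matching patterns.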